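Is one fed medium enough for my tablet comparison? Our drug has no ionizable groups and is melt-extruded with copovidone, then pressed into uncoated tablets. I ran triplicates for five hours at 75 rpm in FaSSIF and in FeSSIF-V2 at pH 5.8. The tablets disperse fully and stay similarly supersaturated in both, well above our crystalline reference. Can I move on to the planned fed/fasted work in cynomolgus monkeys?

Yes, go ahead. A single fed medium can mislead when the carrier is an enteric polymer such as HPMCAS-HF. That material can release well at pH 5.8 but barely dissolve at 5.0–5.5, which is within the range reported for fed monkey intestines. Drug may crystallize in the undissolved matrix, making exposure lower and much later. With that carrier, you would test from pH 5.0 to 6.0 and examine the residue.

Your carrier is copovidone, which is neutral and dissolves throughout that range. Your drug does not ionize either, so neither component gives you a reason to expect a sharp drop just below 5.8. Extra vessels at neighboring pH values would add little.

Read your curves in the ordinary way: they show no sign that fed intestinal conditions impair release. Run the crossover as planned, with the crystalline reference included. A meal can still shift the peak by slowing gastric emptying or alter absorption through bile and fat, and the animal data will show how much.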